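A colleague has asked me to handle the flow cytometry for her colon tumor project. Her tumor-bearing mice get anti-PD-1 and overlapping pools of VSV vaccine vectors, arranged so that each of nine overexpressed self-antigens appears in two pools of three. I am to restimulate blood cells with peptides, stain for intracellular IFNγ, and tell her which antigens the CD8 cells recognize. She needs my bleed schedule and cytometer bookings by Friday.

One bleed at the antiviral peak would give me lovely vector staining, but I couldn't believe the negatives. Each antigen gets a third of the dose, and self-antigen responses at that level can sit at background on day 10, then emerge by day 30 while antiviral cells are waning. Using a cytometer won't change that biology.

I'll bleed 10 and 30 days after the last dose and base my calls on the second sample. Gates and stimulation stay identical. For each mouse, I'll subtract the unstimulated percentage of IFNγ-positive CD8 cells from the peptide-stimulated percentage. Hits must exceed same-day mice given irrelevant-antigen vector with matching total dose and anti-PD-1. I also want an antibody-only group, since blockade can expand responses by itself.

She should treat early enough for controls to reach the second bleed. I'll list deaths so that I don't mistake selective survival for growth. Negative antigens get a solo, full-dose retest.

There isn't much evidence on this timing, so I'll check the paired bleeds and book a third if borderline values are creeping up.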